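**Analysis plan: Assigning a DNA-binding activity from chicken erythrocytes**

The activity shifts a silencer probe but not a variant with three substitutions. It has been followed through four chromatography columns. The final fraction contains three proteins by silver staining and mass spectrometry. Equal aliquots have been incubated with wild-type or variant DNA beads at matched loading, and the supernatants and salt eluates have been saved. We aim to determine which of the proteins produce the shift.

Bead eluates contain whatever recognizes the sequence, plus any input proteins that adhere nonspecifically. With complex extracts, hundreds of such proteins can obscure the factor, while traces of it on mutant beads can get it wrongly excluded. That circumstance justifies preclearing each half on one bead type and moving its supernatant to fresh beads of the other. Our input contains only three proteins, each readily measured in both eluates. There is no crowd to remove, so we will analyze the single parallel pull-down as performed.

We will assay supernatants and eluates by gel shift, then quantify each protein by band intensity and mass spectrometry. For each, we will divide recovery from wild-type beads by recovery from variant beads. Proteins that are enriched and track with activity will be candidates, even if detectable in the control.

Candidates will be translated in vitro and assayed alone and in combination. Assignment will require reproduction of the native mobility and competition pattern, together with an antibody supershift of the erythrocyte complex.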